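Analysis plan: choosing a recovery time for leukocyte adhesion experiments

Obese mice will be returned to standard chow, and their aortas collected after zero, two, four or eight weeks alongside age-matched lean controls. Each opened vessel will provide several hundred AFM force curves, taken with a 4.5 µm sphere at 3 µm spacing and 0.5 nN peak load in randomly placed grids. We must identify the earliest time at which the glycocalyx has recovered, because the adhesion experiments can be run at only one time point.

The choice will rest on coverage and length as separate outcomes. Excised vessels contain both coated and bare sites. Bare cells often stiffen under deeper indentation, so a brush fit assigns them a false short length and a high modulus. A pooled length cannot distinguish a short, continuous coat from a full-length coat with gaps, and leukocytes may respond differently to those surfaces.

1. We will retain curves that lack a modulus plateau, since excluding them can hide bare sites.

2. Shallow and deep moduli will come from fitting F = (16/9)E√R δ^(3/2) just after contact and near maximum force. R denotes probe radius and δ indentation.

3. Separation will be h = Z₀ − Z + d + δ, using the deep fit and its contact position Z₀. Here d is deflection, and piezo position Z increases toward the tissue.

4. Every curve will receive a provisional length L and grafting density N from F = 50k_BT R N^(3/2) L exp(−2πh/L), fitted where 0.2 < h/L < 0.9.

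5. We will fit a two-component Gaussian mixture to log deep modulus and log L, retain the best of many random starts, and give each curve its likeliest label. Long and soft means covered, while short and stiff means bare.

6. Covered sites will contribute L, N and the deep modulus. Bare sites will contribute only the shallow modulus.

7. Each mouse will be summarized by covered fraction, geometric mean covered length, each class's geometric mean modulus, and effective coverage, defined as covered fraction times mean covered-site NL.

8. Because the algorithm always produces two clusters, we will look for real separation, spatial patches and covered-site shallow moduli around 0.1–0.5 kPa. Partial hyaluronidase digestion of spare tissue should enlarge the bare class while barely moving either center.

We will select the earliest time when covered fraction and covered length both fall within prespecified margins of controls. The labels have limited validation and no confirmation by staining, so "bare" will mean that no brush was mechanically detected.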